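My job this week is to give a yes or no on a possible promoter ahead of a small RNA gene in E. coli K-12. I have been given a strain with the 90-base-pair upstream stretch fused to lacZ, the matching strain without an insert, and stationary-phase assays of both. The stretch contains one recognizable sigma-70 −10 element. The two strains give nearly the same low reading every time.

I am tempted to say no, but that assumes those 90 base pairs leave the background untouched. If they cut read-through from upstream, a working promoter could merely be replacing the lost signal, and it would do so in every repeat.

So I need this exact stretch with its promoter dead. I will swap the −11 adenine for thymine, keep both junctions, and run all three strains together. Intact minus mutant is my estimate, and a repeatable fall in the mutant means yes. Until then, my answer is that weak activity remains unresolved.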